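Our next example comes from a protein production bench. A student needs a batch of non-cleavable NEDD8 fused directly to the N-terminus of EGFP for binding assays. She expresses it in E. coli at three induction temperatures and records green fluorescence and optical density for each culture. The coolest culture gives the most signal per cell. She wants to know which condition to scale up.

Fluorescence tracks the amount of a fusion protein so long as its molecules light up properly, and that can depend on the host. Put this very construct into mammalian cells and you should expect it to be nearly dark. Protein could accumulate there while your instrument showed hardly anything, so you would add a spacer between the domains and check brightness against a blot.

But look at what she is growing. In E. coli, the direct fusion is fully bright. She has no reason to reclone, and she can read her numbers in the usual way.

She subtracts the medium blank from both measurements, divides fluorescence by optical density, and subtracts the same ratio for cells without GFP. Provided the readings are in the linear range, that estimates fluorescent product per unit of biomass. Multiplying by the culture's final density gives relative yield per volume. If the coolest culture still leads, she scales it up, running the customary gel to see that the product is soluble and full length.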